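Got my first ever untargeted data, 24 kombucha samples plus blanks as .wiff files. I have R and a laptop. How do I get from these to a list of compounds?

I'd convert the files to mzML, find features with xcms in R, then identify them from their MS/MS spectra. Expect thousands of features (signals with a mass and retention time) and perhaps tens to a few hundred plausible names. First, ask whoever ran them for the polarity and whether MS/MS was collected by IDA or SWATH. For SWATH, or if you'd prefer clicking to coding, use the free MS-DIAL instead.

Convert with ProteoWizard's MSConvert on Windows, keeping each .wiff beside its .wiff.scan file, which holds the spectra. Put vendor peak picking first in the filter list to centroid the data. On a Mac, it's easiest to ask the facility to convert them.

Install xcms from Bioconductor and follow its vignette, processing each polarity separately. For UHPLC, start centWave at ppm = 20, peakwidth = c(5, 30), snthresh = 6 and prefilter = c(0, 0). Your files may be from a SCIEX TripleTOF, where the default intensity prefilter can discard the weak adducts needed to work out neutral masses. Try three files and check that caffeine (m/z 195.0877, positive) or gluconic acid (195.0510, negative) is picked cleanly and within about 10 ppm, along with any adducts or fragments visible in its raw spectrum. Turning the prefilter off is slower and gives more features, so restore it if those ions survive with it on. Then run everything through alignment, grouping and gap filling. Keep features at least three to five times higher than the blanks, and use CAMERA to group isotopes and adducts, since one compound gives several signals.

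Next, export the MS/MS spectra as an MGF file and search them on GNPS, or against MassBank using MetaboAnnotation in R. Start with a 10 ppm precursor tolerance, a cosine score above 0.7 and several matching fragments, and inspect the matches you care about. SIRIUS can suggest formulas and compound classes for the rest. Without MS/MS, you can search masses against FooDB, but those hits are only candidates.

Your final list should give m/z, retention time, adduct, proposed name, evidence and intensity per sample. Call names putative until confirmed with a standard on the same method, especially isomers such as catechin and epicatechin.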